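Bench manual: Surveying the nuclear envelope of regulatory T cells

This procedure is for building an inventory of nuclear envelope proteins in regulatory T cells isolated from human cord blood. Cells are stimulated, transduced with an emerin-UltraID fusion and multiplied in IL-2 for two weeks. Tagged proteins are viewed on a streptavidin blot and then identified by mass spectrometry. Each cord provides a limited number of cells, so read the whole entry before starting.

Step 4 matters most. Primary T cells grown this way may show no labeling after the 10-minute, 50 µM biotin pulse used for cell lines.

1. Try the fusion in a cell line using that short pulse. Success there, together with expression in your T cells, points to labeling conditions if a later blot is empty.
2. Transduce roughly 20% of the cells and sort for the reporter, which limits overexpression.
3. Culture in regular medium with its biotin left in. Removing it can trigger stress and inflammatory responses, so let controls handle background.
4. **Take 500 µM biotin for 16 hours at 37°C as your starting condition.** Detectable tagging can require both a higher concentration and hours of exposure. Choose an aqueous stock, since dilution from 50 mM in DMSO gives 1% solvent.
5. Pilot 50 and 500 µM, each for 2 and 16 hours. Support for these numbers is narrow, and your bait and subset may differ.
6. Run untransduced cells and an inert fusion of similar size, such as GFP-UltraID, to reveal endogenous and bystander signal. Match activation states, and test every population with and without supplementation.
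7. Wash the cells thoroughly before lysing them, or leftover biotin will occupy the beads.
8. Adopt the smallest dose and briefest exposure giving a clear gain over unsupplemented cells and a pattern unlike the inert fusion's. Longer exposure can add background.
9. Confirm that viability, CD69 and cytokine production are unaffected, so that the inventory describes healthy cells.
10. For an activation series, label separate cultures in consecutive 2 to 3 hour windows, because overnight labeling pools the whole period. Analyze total lysates to track abundance. Avoid turning to APEX for speed, as its peroxide can kill primary T cells.
11. Look for known partners, such as lamins, and repeat the screen, because hit lists may agree only modestly.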